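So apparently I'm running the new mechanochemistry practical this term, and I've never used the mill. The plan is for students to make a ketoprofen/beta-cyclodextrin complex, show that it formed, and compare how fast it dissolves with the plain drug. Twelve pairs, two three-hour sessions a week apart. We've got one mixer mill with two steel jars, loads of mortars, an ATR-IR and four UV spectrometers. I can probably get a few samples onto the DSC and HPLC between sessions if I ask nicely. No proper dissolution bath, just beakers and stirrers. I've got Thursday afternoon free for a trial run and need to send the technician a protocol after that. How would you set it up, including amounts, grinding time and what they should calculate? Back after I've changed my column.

I'd have every pair knead by hand and use the mill for shared batches, with preparation and IR in week one and dissolution in week two.

- Each pair kneads 100 mg ketoprofen with 510 mg hydrated beta-cyclodextrin (1:1) for 20 minutes, adding drops of 50% ethanol, then dries it until week two. They also make an unground mixture.
- Mill the same amounts per jar, starting with two 10 mm balls at 25 Hz for 30 minutes. Load both jars for balance, and get the technician to show you the clamps.
- Compare IR carbonyl bands near 1695 and 1655 cm⁻¹. Run DSC on drug, mixture and both products, looking for loss of melting near 95 °C, although water loss overlaps. These support complexation without proving inclusion.
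- Between sessions, assay the milled powder against the unground mixture by HPLC. Ketoprofen may well be fine, but milling can degrade low-melting drugs without IR or DSC revealing it. If content is low, check for drug stuck in the jar and mill more gently.
- Stir 10 mg drug, or its equivalent in each powder by measured content, in 250 mL of 0.01 M HCl. Filter samples at 2, 5, 10, 20 and 30 minutes, dilute fourfold and read at 260 nm against 2 to 12 mg/L standards.
- Students calculate yield, drug content, percentage dissolved against time and class means with standard deviations.

On Thursday, compare 15 and 30 minutes of milling by IR, plus HPLC if available, and check that the dissolution curves separate. Avoid neutral buffer, where plain ketoprofen dissolves too quickly. Keep your trial powder, protected from light, as a backup.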